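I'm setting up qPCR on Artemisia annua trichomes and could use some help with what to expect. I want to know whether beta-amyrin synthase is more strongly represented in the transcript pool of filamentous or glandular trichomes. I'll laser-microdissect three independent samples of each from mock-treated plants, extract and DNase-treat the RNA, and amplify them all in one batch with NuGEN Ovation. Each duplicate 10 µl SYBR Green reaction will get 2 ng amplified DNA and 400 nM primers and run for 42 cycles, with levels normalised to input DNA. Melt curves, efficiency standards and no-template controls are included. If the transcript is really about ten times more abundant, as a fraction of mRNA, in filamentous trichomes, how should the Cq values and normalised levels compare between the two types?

Your normalisation assumes that 2 ng of amplified DNA represents a similar amount of mRNA in both trichome types. That need not be exactly true. Glandular trichomes include photosynthetic cells and may contribute more plastid RNA, while a lower-yielding sample may produce more nonspecific amplification product. Amplifying in one batch would not cancel either difference. However, the mRNA-derived share would have to be about ten times lower in the filamentous product to erase your effect. With successful amplifications from the same procedure, a difference of roughly twofold or less is more plausible, which would move the gap by up to about one cycle. Comparable yields and a couple of stable reference transcripts would reveal a gross imbalance.

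Ovation also amplifies some sequences better than others, but you are comparing the same amplicon in both types, so that bias should largely cancel. It would fail to cancel if one type had much poorer RNA or so few starting copies that the target dropped out. Nothing you describe points to that, although very late or erratic glandular Cq values would make the exact ratio less reliable.

You should expect the filamentous samples to cross threshold about 3.3 cycles earlier than the glandular samples at near-100% efficiency, or about 3.6 cycles earlier at 90%. Their input-normalised beta-amyrin synthase level should be roughly ten times higher. The measured ratio may not be exactly ten, but the direction should be clear.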